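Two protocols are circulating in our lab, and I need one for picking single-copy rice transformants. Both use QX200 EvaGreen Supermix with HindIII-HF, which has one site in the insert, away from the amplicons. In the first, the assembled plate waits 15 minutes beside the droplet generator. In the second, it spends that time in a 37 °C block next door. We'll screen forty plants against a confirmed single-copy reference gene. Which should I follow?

A duplicated reference is the familiar trap in plants, but yours is already confirmed.

Consider instead that your screen rewards the very result that a failed preparation would produce. Wherever items must be detached before being tallied, a failure to detach them makes several look like one. If one is what you hope for, you are unlikely to question it.

Inserts often integrate side by side, and you rely on the enzyme to part them while it sits in PCR mix. If it doesn't, a tandem insertion can read as a single copy, and you would keep plants that you meant to discard.

Walk next door. Although it is a recommended enzyme, HindIII-HF hardly digests genomic DNA during 15 minutes in this supermix at room temperature, whereas it cuts at 37 °C. This is an unexplained property of the combination, on slim evidence, so see it for yourself before screening. Mimic both protocols with 22 µL of 1× mix, 5.5 U of enzyme and about 140 ng of rice DNA. On a gel, the warmed sample should resemble a smear made in the enzyme's own buffer, and differ clearly from uncut DNA. Then include warmed blanks on your first plate, along with a known multicopy or predigested sample to confirm the counts.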